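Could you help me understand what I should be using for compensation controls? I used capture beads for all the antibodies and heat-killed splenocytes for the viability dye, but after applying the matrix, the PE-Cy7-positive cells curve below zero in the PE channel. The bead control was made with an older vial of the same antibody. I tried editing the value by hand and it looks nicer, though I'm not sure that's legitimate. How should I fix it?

The likeliest culprit is the older vial. PE-Cy7 degrades with age and light and varies between lots, so an old control can leak more into PE than your sample does. The matrix then subtracts too much, pushing positive cells below zero.

Remake that control with the exact vial used on your cells, giving it the same light exposure and fixation. Keep the positive on scale and at least as bright as the sample, use matching negative beads, collect about 5,000 events of each, and recalculate. Your heat-killed splenocytes are fine, provided their negative is unstained heat-killed cells.

Check the new matrix on cells stained with PE-Cy7 alone, where positives and negatives should have similar PE medians. If they still dive, use cells as that control, since beads can slightly alter a dye's spectrum. A symmetrical fan around zero is normal spreading error, which compensation cannot remove.

I wouldn't keep the hand edit, because adjusting a fully stained sample by eye can hide real biology. You can probably rescue the existing files by running the new control soon, at the original voltages and with cytometer QC passing, then applying the recalculated matrix. If the sample vial is gone, try another from the same lot, or repeat the stain if dim PE signals matter to your result.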